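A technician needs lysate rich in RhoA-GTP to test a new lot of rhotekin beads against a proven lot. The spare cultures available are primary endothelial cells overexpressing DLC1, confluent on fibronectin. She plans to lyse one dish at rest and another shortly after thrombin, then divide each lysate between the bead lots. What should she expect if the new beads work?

Model answer: A whole-cell extract is being taken from cells containing a locally acting inhibitor. Such extracts mislead when a change in one small compartment is judged from the sum of all of them. Indeed, DLC1 can block endothelial Rho activation at the basal membrane, an effect seen by TIRF imaging of a relocation sensor but missed by pull-down.

That block may well occur here. However, the question concerns the beads, and both lots receive identical lysate, wherever its active RhoA originated. Thrombin still raises total RhoA-GTP efficiently in these cells.

She should therefore proceed with ordinary pull-downs, using equal protein and equal amounts of beads, and blot them side by side. Good new beads should give a stronger band after thrombin than at rest, comparable to the proven lot.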